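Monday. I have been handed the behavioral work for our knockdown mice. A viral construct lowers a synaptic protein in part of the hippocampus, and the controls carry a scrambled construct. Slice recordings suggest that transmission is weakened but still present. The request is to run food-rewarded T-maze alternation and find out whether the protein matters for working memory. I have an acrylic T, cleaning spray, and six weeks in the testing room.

What could a mouse with a partly working hippocampus use to get the answer right? It has landmarks, direction, and the arms themselves. My spray reduces smell, but every joint and scratch stays put. Normal scores might just mean successful compensation. Body turns worry me less, since I will pick the animals up. I need rotation from the beginning, to make all the arm cues unreliable together.

Turning our T would move the start, so I will get a symmetrical cross on a pivot and put bold landmarks on the walls.

1. I will train about twelve standard sessions of eight trials, then give at least four rotation sessions before collecting test scores.
2. For each sample, I will close north, release from south, and force the mouse east or west to eat.
3. I will lift it out and turn the maze 90° or 180° in either direction. My schedule will balance angle, direction, and sample side, with no value occurring three times running. With half turns alone, it could learn to return to the same piece of acrylic.
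4. I will close whichever arm now points north, open both goals, and bait only the room position opposite the sample.
5. I will release from south again, aiming for a 10-second delay, and score by room position. Stationary trials get the same wait and handling.

Both groups will take both tests in counterbalanced order. I need comparable running times and controls well above 50% with rotation. That check matters because the evidence is thin and comes from rats.

There is no ligand here, so I will compare groups within each task and require a group-by-task interaction before claiming specificity. Bayes factors will help separate intact performance from an inconclusive result. Even a clear deficit will not prove a landmark problem, because direction remains available and the rotated task may just be harder.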